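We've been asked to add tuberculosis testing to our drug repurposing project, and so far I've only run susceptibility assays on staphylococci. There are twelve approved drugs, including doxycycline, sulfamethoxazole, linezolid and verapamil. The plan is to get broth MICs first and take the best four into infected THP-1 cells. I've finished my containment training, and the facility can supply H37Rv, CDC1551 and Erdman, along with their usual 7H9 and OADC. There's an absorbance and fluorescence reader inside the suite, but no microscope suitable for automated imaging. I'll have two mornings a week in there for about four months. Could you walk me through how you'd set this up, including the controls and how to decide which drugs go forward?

I'd use H37Rv throughout, with resazurin MICs in 7H9/OADC. Test ten twofold dilutions at about 10^5 CFU/mL in three independent runs, with rifampicin, solvent, sterile and drug-only controls. Fill edge wells with water. Book Tuesdays and Thursdays, adding resazurin on day seven and reading 90% inhibition on day nine (560/590 nm).

Rank by MIC relative to achievable unbound plasma concentration, requiring at least 80% viability in uninfected THP-1 cells. Linezolid is your benchmark. Verapamil will probably look weak alone, so try it with rifampicin.

Differentiate cells with PMA outside containment. Infect on Thursday at MOI 1 for two hours, wash, and treat at 1, 4 and 10 times MIC alongside solvent and rifampicin. Plate lysates on days zero and five. Start by week eight, since colonies take three to four weeks.

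Avoid substituting CDC1551, which can flatter sulfamethoxazole in macrophages. Its methionine synthase MetH is defective, and host vitamin B12 (absent from 7H9) probably represses the backup, MetE, stalling folate recycling.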